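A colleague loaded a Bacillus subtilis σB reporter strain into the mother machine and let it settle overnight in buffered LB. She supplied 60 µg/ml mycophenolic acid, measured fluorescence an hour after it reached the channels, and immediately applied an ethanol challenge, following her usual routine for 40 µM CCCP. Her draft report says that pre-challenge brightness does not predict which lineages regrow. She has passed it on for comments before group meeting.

Review: This run cannot answer the question, because the measurement preceded most of the induction. Expect mycophenolic acid to need around 190 minutes for half-maximal fluorescence, followed by a lasting plateau. The routine suits CCCP, whose temporary response needs only around 20 minutes.

Timing varies with the setup, so record ten hours or more without ethanol and identify when the mean settles above nine-tenths of its total increase. Repeat with the challenge there, probably 6–8 hours into treatment. Relate regrowth to each lineage's baseline-subtracted average over the last four to six plateau frames before ethanol arrives.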